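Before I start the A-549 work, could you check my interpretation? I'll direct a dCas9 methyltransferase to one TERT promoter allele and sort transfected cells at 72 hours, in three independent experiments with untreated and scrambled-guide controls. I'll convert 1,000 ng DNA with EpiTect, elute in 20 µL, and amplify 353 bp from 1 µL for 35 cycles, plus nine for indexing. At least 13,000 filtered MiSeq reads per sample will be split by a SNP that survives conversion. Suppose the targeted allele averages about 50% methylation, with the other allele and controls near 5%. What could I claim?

The number I'd check first is how many original molecules sit behind your reads, because 44 cycles can turn a handful into a convincing library. Your 1,000 ng holds roughly 300,000 copies of the locus, so 1 µL of eluate represents about 15,000 before losses. If roughly 1–10% remain amplifiable across 353 bp, you start with 150–1,500 templates, shared between the alleles. That is far fewer than 13,000 reads, but even 75 molecules per allele gives a sampling error of only about six percentage points at 50% methylation. Your gap is 45 points. Clonal amplification would have to reduce the effective input to a few molecules and favour methylated copies of the same allele in three experiments, while sparing the controls. That isn't credible here.

Methylated and unmethylated templates can also amplify with different efficiencies after conversion. That could shift the absolute percentage, so an exact figure would need calibration with mixed standards. However, the same primers amplify both alleles and the controls, so it wouldn't create a rise confined to one allele with one guide. Your SNP survives conversion, and the scrambled guide shows that expressing the enzyme alone doesn't produce the effect.

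You could claim guide-dependent, allele-selective methylation of this TERT promoter region in sorted A-549 cells at 72 hours, rising from about 5% to about 50% as measured, with the other allele staying near background. The individual reads will show whether that average reflects partial methylation of most molecules or heavy methylation of about half. Effects on TERT expression, persistence and specificity elsewhere in the genome would need their own measurements.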